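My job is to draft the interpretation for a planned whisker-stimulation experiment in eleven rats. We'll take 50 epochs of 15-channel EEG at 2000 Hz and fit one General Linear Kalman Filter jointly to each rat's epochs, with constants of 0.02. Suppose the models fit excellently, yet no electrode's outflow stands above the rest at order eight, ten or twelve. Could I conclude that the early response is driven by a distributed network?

I'd be inferring an absence from a method that rapidly readjusts a great many numbers. Methods like that generate a background of accidental associations, and a real standout can sink into it. Close agreement with the observations offers no protection, because fitting the accidents is part of how that agreement arises.

In our case, sharing a fit across epochs makes the readjustment fast, and dense sampling makes the lags numerous. Spurious outflow would level the electrodes, so a network with one strong driver could look distributed. Agreement among three orders adds little, since all three retain the same rate, constants and fitting strategy.

So I couldn't draw that conclusion. Joint fitting at 2000 Hz and 0.02 can fail to distinguish a real driver, and changing order alone doesn't rescue it. I'll specify that each epoch be fitted on its own, starting with eight lags and constants of 0.02–0.05, and that squared partial directed coherence be averaged afterwards. Allowing for a later peak, I'll calculate contralateral barrel cortex's outflow advantage over the next strongest electrode and bootstrap it across rats. If the 95% interval clears zero, and does so at neighbouring settings, I'll report a dominant driver and attribute the flat result to the joint fit.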